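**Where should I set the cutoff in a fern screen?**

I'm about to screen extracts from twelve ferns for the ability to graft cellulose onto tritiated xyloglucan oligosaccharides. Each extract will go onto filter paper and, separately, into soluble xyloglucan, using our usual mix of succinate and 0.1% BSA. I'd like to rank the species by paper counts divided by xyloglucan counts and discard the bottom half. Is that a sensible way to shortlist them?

**Best answer**

Settle your albumin concentration before discarding anything. With some transglucanase preparations, routine 0.1% BSA leaves activity on paper far below what percent levels allow, although soluble activity is nearly unaffected. A useful extract could then land in your bottom half. This isn't established for crude fern extracts, so find out with yours.

Split each extract among four conditions: paper and xyloglucan, each with 0.1% and with 3% (w/v) BSA. Run triplicates, subtract heat-inactivated controls and cut all the paper from one identically treated stock, since pretreatment can change the signal greatly.

Where paper counts alone climb, run a BSA dilution series and try the smallest amount that gets close to the plateau. Where xyloglucan counts climb too, run the series on both donors and watch whether their ratio moves. If no extract improves on paper, stay with 0.1% and look into the accessibility of the cellulose.

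Should you lack the material for this, screen everything at 3%. Rank all twelve at one shared concentration, and put that concentration in the table heading.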